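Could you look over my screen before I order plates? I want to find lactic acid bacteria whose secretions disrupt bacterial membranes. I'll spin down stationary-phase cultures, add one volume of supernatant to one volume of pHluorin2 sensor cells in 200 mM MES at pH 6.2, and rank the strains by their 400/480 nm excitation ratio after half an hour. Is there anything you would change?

Your ratio comes from two excitation peaks whose balance shifts as leaky cells acidify. Sour, lactate-laden supernatant can dim the signal and obliterate those peaks despite your MES, producing both false hits and missed ones.

Neutralize samples to pH 6.2 with NaOH first. Then add a 440 nm reading, and accept a ratio, even a normal one, only when that reading falls below the average of the other two. Otherwise, check the pH and retest. How widely this occurs is uncertain, so compare spectra from raw and neutralized controls.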